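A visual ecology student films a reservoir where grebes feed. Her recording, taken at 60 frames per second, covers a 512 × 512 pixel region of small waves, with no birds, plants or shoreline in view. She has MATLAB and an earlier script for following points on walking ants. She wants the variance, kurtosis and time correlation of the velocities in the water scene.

Question 1. The ant script uses a 31 × 31 window and three pyramid levels. What is the most important change, and why?

Answer. She should widen the window to about 129 × 129 and drop to one level. Intuition favours a tiny window for a surface that deforms, yet even 31 pixels can yield large spurious displacements. An ant is distinctive, whereas a changing wave can probably be confused with its neighbours, and coarse levels offer more distant candidates. Such errors make variance and kurtosis too high and time correlation too low. A wide window matches many waves together, while one level keeps the match close by.

Question 2. How should she get from the recording to velocity fluctuations?

Answer. She creates `vision.PointTracker('BlockSize',[129 129],'NumPyramidLevels',1,'MaxBidirectionalError',8)`. The last value lets a point tracked forward and back miss its origin by 8 pixels. Demanding 0.25 pixels, as she might for ants, could throw away the majority of water tracks. She finds minimum-eigenvalue features on an interval's central frame, tracks 32 frames in each direction, and repeats over many intervals. She then computes v(t) = x(t+1) − x(t) and subtracts the grand mean of all trajectories, because separate means would force anticorrelation at long lags.

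Question 3. How far can she trust the outcome?

Answer. The values are a starting point, judged qualitatively on only a few movies. She should process a brief excerpt with 31-, 65- and 129-pixel windows, watch the overlaid paths, search for solitary spikes and count survivors. A smaller window is acceptable only with equally rare jumps, and an extra level only when real motion is too fast to follow. Success on a rigidly shifted texture would not prove accuracy on waves. Even good tracks give smoothed image motion, are dependent where windows overlap, and tend to understate variance and kurtosis because failures are excluded.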